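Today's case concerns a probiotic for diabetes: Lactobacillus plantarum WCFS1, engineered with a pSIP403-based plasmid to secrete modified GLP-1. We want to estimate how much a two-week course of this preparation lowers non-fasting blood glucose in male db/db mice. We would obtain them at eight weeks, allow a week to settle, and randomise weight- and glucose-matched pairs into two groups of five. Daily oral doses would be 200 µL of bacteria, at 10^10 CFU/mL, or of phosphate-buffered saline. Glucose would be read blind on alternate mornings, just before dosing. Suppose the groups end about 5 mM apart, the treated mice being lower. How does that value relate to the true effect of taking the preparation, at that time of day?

We can take 5 mM as a fair, though imprecise, estimate of how much the preparation lowers morning, pre-dose glucose. Nothing in the design pushes it systematically up or down.

We randomised matched pairs, dosed both groups alike and read glucose blind, so handling stress and the worsening of diabetes with age are shared. We might wonder whether saline is an adequate control, since the bacteria could affect glucose even without GLP-1. That would matter if we wanted the peptide's own contribution, but we asked about the whole preparation, and any effect of the carrier belongs in our answer. The same goes for any fall in glucose that comes from eating less.

Our precision is limited by having five mice per group. If we assume a standard deviation of roughly 3 to 4 mM, the difference has a standard error of about 2 to 2.5 mM, or less if matching works well. We would therefore report a reduction of about 5 mM, with a confidence interval calculated from the paired differences.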